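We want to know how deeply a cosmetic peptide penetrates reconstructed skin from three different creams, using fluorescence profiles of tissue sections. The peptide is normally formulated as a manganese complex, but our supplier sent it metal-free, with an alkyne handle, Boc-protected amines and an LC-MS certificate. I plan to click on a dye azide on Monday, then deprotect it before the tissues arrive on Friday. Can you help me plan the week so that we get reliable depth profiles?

The standard recipe of catalytic copper and ascorbate could leave you with nothing labeled by Friday. A manganese-binding peptide may soak up copper through groups that Boc leaves uncovered. On Monday, premix copper(I) iodide with the ligand 2,2′-bipyridine, using 20 mol% of each as an initial estimate. Findings on this are few and conflicting, so check it against a small portion run without ligand. Verify the conjugate by LC-MS that day, and purify before and after deprotection. Otherwise, your depth profiles could simply track free dye.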